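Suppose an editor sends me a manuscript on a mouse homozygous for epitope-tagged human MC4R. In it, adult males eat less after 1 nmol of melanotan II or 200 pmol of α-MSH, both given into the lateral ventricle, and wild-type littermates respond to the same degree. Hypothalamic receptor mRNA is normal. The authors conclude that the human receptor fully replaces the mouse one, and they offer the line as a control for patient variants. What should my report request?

The claim is that the line is normal, so I need to see how it handles a modest stimulus. Both challenges here are strong. Males homozygous for tagged human MC4R can pass exactly these tests while failing to respond to about 40 pmol of α-MSH, an amount that suppresses feeding in littermates. Transcript levels cannot settle sensitivity either.

My main request will be vehicle, 40 pmol and 200 pmol of α-MSH in both genotypes, with the lower amount raised if littermates do not respond. I should specify the peptide, because mice lack β-MSH and it misses the deficit even at a low dose. Five-hour intake can be expressed relative to each animal's intake over those hours a day earlier. I want the genotype-by-dose interaction reported, since an asterisk over one genotype alone is no comparison.

If a deficit appears and they attribute it to species, they should compare the two receptors in cells, as the tag or surface expression could contribute.

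Should new injections be impossible, I will ask them to describe sensitivity as unverified and to recommend wild-type littermates in every variant experiment.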